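A plant biologist might reasonably expect seedlings to benefit from a few days of settling into their assay wells. In fact, Arabidopsis seedlings held there for extra light/dark cycles show progressively weaker and later daily rhythms when recorded in darkness. The cause is unknown, and may involve age or confinement.

An ecologist might similarly expect a predatory bug to eat whatever is the only food available. But bugs that have just spent two days on rich food take far fewer poor prey than bugs kept on those prey throughout, probably because they are living on reserves.

Each measurement partly reports on the days before it began.

**Worked case**

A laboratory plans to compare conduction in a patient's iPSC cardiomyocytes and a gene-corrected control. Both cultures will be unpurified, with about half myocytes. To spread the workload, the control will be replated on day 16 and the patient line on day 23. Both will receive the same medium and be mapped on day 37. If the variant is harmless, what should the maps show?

Matching groups at the test leaves their earlier differences free to act. The patient cells' extra week in the wells resembles the seedlings' wait or the bugs' last meal, although no common mechanism is implied. In these cultures, the ability to reconstruct a uniformly conducting layer can fall sharply near day 20, for reasons not yet understood. The two lines straddle that boundary, so expect slower, broken waves in the patient sheets, and a harmless variant that looks harmful.

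The groups must match in age at dissociation as well as at recording. Replate both on the same differentiation day, between 12 and 18, and stagger the starting dates if the workload requires it. Leave them on the final substrate for at least 10 days: replating on day 16 gives 21 days before mapping. Compare each with its own undissociated day 37 controls.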